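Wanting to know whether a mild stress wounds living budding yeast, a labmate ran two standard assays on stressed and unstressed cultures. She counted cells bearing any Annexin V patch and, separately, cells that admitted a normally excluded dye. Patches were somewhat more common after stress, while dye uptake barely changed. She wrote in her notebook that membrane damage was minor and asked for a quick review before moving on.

Neither assay yet justifies that conclusion. Yeast normally expose phosphatidylserine where buds have detached, so a mother can score positive both before and after being wounded. These scars inflate the totals while obscuring the increase.

She should image fresh samples through their full depth with red Annexin V and Calcofluor white. Patches over ring-shaped chitin are scars and must be set aside, whereas patches over chitin spots mark wounds and must stay. The quantity to compare between cultures is the percentage of scored cells having at least one patch outside a scar, with lysed or wholly stained cells noted apart. Scar staining is only lightly documented, and her unstressed sample will show how common it is in her strain.

The dye may have missed most wounds, because repair appears to be rapid when calcium is available. She should compare 15-minute DAPI uptake in undigested stressed and unstressed cells, each with and without 20 mM EGTA. A large jump requiring both stress and chelator would support resealed wounds, though possible sensitization prevents an exact rate.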